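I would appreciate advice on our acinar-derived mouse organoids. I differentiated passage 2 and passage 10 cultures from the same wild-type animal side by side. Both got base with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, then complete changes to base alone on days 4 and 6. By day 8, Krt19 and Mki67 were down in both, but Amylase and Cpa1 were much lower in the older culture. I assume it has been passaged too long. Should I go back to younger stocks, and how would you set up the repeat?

Return to early-passage stocks and keep your present feeding schedule. Weak enzyme expression alongside falling Krt19 and Mki67 can arise when dexamethasone or picropodophyllin stays in beyond day 4, since these early triggers hinder later maturation. Your complete change on day 4 already removed both. Recovery weakens with passage, so your interpretation is the sensible one.

1. Thaw your earliest vial. If you need a new isolation, start from acinar clusters. Expand with EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01 rather than serum, and freeze spare vials promptly.
2. Make the differentiation base without EGF, using Advanced DMEM/F12, B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Take particular care to include the nicotinamide.
3. Complete the base with 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.
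4. Save baseline RNA, then give your usual 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2. Keep some wells in base alone as controls.
5. Sample on day 4 and confirm the steroid response with Fkbp5, Tsc22d3 and Sgk1. Change the remaining wells fully to base on days 4 and 6, just as before.
6. Collect on day 8. Calculate Amylase and Cpa1 induction as 2^(ΔCt on day 0 − ΔCt on day 8), where ΔCt is the target Ct minus the reference Ct.
7. In spare wells, look for compact, grape-like clusters and test for amylase release in response to ceruletide.

Expect partial recovery even from young cultures, so do not require them to match fresh acini. Two passages from one animal also cannot tell you where to set a cutoff. If you need one, repeat the assay at intermediate passages from several mice and retire cultures once enzyme induction falls below what your experiments require.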